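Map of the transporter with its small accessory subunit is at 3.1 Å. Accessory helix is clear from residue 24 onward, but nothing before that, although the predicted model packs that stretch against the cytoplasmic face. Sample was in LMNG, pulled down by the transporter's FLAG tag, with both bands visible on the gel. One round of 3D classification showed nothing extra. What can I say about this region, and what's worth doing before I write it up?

You can say that residues 1 to 23 were not resolved and were left unmodeled. Flexibility is the likeliest explanation, but you haven't yet shown that they are present, since a gel band could hide a 2 to 3 kDa loss from proteolysis or a downstream start, and a shortened subunit can assemble and co-purify normally.

I'd first get an intact mass on the accessory subunit, backed by N-terminal peptide mapping if needed, bearing in mind that missing peptides alone prove little. Check the construct for an internal methionine or predicted cleavage site at or before residue 24, and for leftover cloning bases before the ATG, which can sometimes shift initiation downstream. If there is such a methionine, run your sample on a Tricine gel beside a control made to start there. A matching band or a doublet suggests truncation. If it is truncated, reclone with only a Kozak sequence before the native start or improve protease inhibition before interpreting the absence.

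Meanwhile, inspect unsharpened and 6 to 8 Å low-pass filtered maps. Then try focused classification without alignment, using a generous soft mask over the predicted site and a few class numbers and regularization values, because one general round can easily miss a small, partly occupied segment. Check the prediction's pLDDT and interchain PAE too, as low-confidence packing needs no explaining.

If the stretch is present but still invisible, write that it is "unresolved, consistent with flexibility under these conditions," and label the contact as predicted. It could require lipids or another transport state. Nanodiscs or a deletion mutant in a transport assay are worthwhile only if your mechanism depends on that contact.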